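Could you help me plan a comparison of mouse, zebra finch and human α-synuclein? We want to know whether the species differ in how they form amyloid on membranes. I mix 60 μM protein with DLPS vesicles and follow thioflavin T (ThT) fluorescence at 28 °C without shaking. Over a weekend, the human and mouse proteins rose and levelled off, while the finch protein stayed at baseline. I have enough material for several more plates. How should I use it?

Spend the first plate on a pilot lasting several weeks. On the related lipid DMPS, slow human variants can sit at baseline or on temporary plateaus for 200–300 h, then become 50 or more times brighter than wild type. A weekend cannot tell you whether your finch protein is inactive, or whether the other two have finished. Those timings come from one laboratory and may not transfer to your proteins, lipid or temperature, so you need to find your own.

1. Program 600 h with readings every 20 minutes, and record at least 400 h for all three species. Use a foil-sealed nonbinding plate with 0.01% sodium azide.

2. Fix the gain so that the human plateau occupies under 1% of the detector range. A saturated signal looks like a finished reaction.

3. Take starting circular dichroism spectra, and fill spare wells for spectra and electron microscopy at 200, 400 and 600 h. Structure can change while ThT is steady.

4. From 400 h, consider stopping only if all three have risen and flattened. A reasonable but unvalidated test is that each well's 12 h medians span less than 5% of its total rise over the last 100 h. Any new rise restarts that clock. At 600 h, extend the run or label unfinished wells as still rising or not detected.

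5. Inspect each trace on a logarithmic axis, report every transition's midpoint and height, and compare species at several shared times.

6. Check any late rise with an independent protein preparation, looking for stronger β-sheet signal near 218 nm and visible fibrils.

Let the slowest protein's last transition set the duration of the remaining plates. If you also want to say which species makes the most amyloid, measure the protein left in solution, because equal amounts of different fibrils can differ greatly in brightness.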